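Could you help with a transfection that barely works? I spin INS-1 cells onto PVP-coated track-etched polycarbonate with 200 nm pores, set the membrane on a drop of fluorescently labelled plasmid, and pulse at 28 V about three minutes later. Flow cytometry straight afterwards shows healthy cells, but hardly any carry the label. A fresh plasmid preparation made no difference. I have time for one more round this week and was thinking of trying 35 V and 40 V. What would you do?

Change the surface before the voltage. Spinning brings cells to the pores, but sealing probably requires rapid adhesion, which PVP-coated polycarbonate supports poorly. Bare or fibronectin-coated membranes are unlikely to rescue such a short contact.

Deposit about 12 nm of alumina by atomic layer deposition at 90 °C. Run this beside your present membrane, keeping 28 V and the three-minute delay, and measure the label immediately. Expect dramatically more positive cells on alumina. The sealing explanation is inferred, so also watch spare membranes for five hours: clumping instead of individual spreading suggests poor adhesion.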